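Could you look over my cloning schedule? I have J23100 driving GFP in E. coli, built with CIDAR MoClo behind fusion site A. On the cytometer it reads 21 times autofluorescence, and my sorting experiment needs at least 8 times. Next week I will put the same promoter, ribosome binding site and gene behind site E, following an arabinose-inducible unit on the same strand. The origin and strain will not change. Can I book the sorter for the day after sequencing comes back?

The usual approach is to carry the old brightness over to the new plasmid, but that ignores the scar. RNA polymerase contacts DNA upstream of the -35 box, and with a minimal promoter the fusion site lies in that region. Expect J23100 to be more than tenfold weaker behind E than behind A.

A construct at B times autofluorescence that weakens f-fold will read 1 + (B - 1)/f. Even a tenfold drop leaves you at 3, well below 8, so hold the booking. If you can, keep GFP behind A, though the inducible promoter will then need checking in its new position. A translational insulator will not help, and a spacer designed to look neutral may itself change expression. If GFP must move, proceed as follows.

1. Measure the reporter behind every junction you will use. Take your working construct as the target, and build the library in the worst context, probably E.
2. Insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers that each carry 18 extra degenerate bases. Digest with DpnI, ligate the blunt ends and transform.
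3. Run about two 96-well plates of clones on the cytometer and compare geometric means with the target. If you also screen the arabinose promoter, test it induced and uninduced with AraC present.
4. Retest and sequence the clones that match the target. If none match, change the promoter or ribosome binding site.
5. Keep each spacer and promoter together as one part. Give repeated promoters different spacers to limit recombination.
6. Change the upstream junction or unit order, and confirm that expression and induction ratios hold.

This approach has been checked for only a few promoters, and polymerase can reach beyond the spacer. Measure the finished plasmid, and then book the sorter.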